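Whatever a baseline does on its own account is silently deducted from the result. Psychologists meet this when they induce detachment, for instance by mirror gazing, and show controls a nature video. Watching alone in dim light also produces detachment, perhaps through passive immersion, which narrows the gap between groups.

Rock chemists meet it when they subtract the extractable material in freshly crushed rock from that in weathered rock. The fresh sample can release more, probably from surfaces exposed by crushing, and new minerals then seem to have formed in negative amounts. Each field has mistaken something active for a zero.

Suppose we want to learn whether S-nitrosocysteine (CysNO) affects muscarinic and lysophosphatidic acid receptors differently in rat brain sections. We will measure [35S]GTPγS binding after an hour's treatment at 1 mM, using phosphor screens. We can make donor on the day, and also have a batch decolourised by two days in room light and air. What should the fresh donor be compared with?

One candidate looks harmless because an obvious property has disappeared. That says nothing about what else it does, and a baseline that shifts with the treatment conceals or inverts its effect.

The pale batch corresponds to the video and the crushed rock. Its direction has to be known from experiment: it nearly abolishes receptor-stimulated binding, probably through decomposition products. Fresh CysNO reduces lysophosphatidic acid responses but enhances muscarinic ones. Against the pale batch, the reduction could be hidden or reversed while the enhancement, unlike the effects in those other fields, would be inflated. Both receptors might appear stimulated.

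Use untreated and pH-matched vehicle sections as references, measuring basal binding in every condition. Give aged stock its own arm, and include adenosine A1 responses, which fresh donor barely alters. Losing those along with the rest disqualifies the stock as a control. Establish specificity by repeating with fresh S-nitrosoglutathione and adding 1 mM dithiothreitol during labelling, which should cancel the effects of both fresh donors.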